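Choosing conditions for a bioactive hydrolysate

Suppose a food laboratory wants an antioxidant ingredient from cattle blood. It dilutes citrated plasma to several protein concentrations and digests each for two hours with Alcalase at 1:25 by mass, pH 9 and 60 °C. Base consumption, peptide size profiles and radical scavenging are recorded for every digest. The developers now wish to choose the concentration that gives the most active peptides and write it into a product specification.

These digests differ in protein concentration, in small-solute concentration and probably in extent of cleavage. Ranking their activities cannot separate the three. Nor does the weakest mixture show what the protein can yield, because dialysable material can depress measured cleavage by roughly a third even there. Dilution leaves the ratio of that material to enzyme unchanged, which may be why it fails as a remedy.

Begin by setting aside some untreated plasma. Dialyse the remainder in the cold against distilled water, using a cutoff near 14 kDa, and renew the bath until it stays at about 1 µS/cm. Measure protein afresh, as its concentration will have shifted, and calculate all dilutions and enzyme doses from the result. Digest both materials at no fewer than the two extreme loadings.

The degree of hydrolysis is

DH (%) = 100 × V × N / (m × α × h),

where V is millilitres of base, N is normality and m is grams of protein. Under these conditions α is 0.992 and h is 8.3 meq/g. The gap between preparations measures the effect of dialysis and should be checked by assaying free amino groups. A trend that dialysis removes should not be credited to protein concentration.

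Only then compare products. Stop the reactions at a common DH and measure size distribution and activity at equal peptide concentration. Equal DH can conceal different peptides. Lower loading may favour small peptides and inhibition of angiotensin-converting enzyme in vitro, while higher loading may favour radical scavenging.

These expectations rest on a single enzyme and plasma source and need checking on the material at hand. The responsible solutes are unidentified, and a suspect must be tested by adding it back. The specification should state pretreatment as well as loading. If manufacture will use untreated plasma, choose the loading from untreated digests.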